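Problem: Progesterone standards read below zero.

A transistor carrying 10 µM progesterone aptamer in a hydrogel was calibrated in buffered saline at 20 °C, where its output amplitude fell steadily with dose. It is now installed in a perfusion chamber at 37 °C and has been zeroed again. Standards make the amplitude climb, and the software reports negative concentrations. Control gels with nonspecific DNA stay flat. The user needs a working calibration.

The usual fix is to reset the zero and keep the original curve, but that assumes binding pushes the output the same way at every temperature. Warming can change the unbound aptamer's fold, so that binding which once compacted the layer now extends it, or the converse. The capacitance change then reverses. Do not write the rise off because progesterone is neutral, since capacitance can respond even in dilute gels in saline.

Recalibrate triplicate gels and controls at 20, 25, 30, 35 and 37 °C. At each temperature, obtain a steady blank, then allow 15 minutes per ascending standard. Define R as amplitude minus that blank, and never take its absolute value. Wherever R clearly exceeds the controls, fit R = Rmax·c/(KD + c), with c the free progesterone concentration and Rmax allowed either sign.

Use the 37 °C fit if the response is strong and keeps its polarity across the chamber's fluctuations. Otherwise, hold the sensor farther from the crossover or change aptamers. This mechanism rests on limited cortisol work, so check that non-faradaic impedance shows the capacitance change reversing too.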